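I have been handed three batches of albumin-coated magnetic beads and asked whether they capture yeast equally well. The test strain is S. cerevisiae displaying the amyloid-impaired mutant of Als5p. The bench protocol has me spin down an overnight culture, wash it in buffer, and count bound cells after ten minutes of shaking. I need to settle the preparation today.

Does the spin matter here? It would if I needed the in-culture adhesion of wild-type Als5p, because pelleting and resuspension can activate that protein. I would then assay straight from buffered medium. But activation depends on the amyloid-forming segment, which is impaired in this strain, so I have no reason to avoid washing.

I will follow the protocol as written, prepare one washed suspension, and divide it among the three batches in triplicate. With bead number, shaking speed and time held constant, I can compare the counts directly.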